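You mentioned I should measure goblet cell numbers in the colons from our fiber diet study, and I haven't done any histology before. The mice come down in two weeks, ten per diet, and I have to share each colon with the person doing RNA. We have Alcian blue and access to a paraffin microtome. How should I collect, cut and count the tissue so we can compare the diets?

Count goblet cells per crypt in cross sections from the same region in every mouse.

1. Take 1 cm of distal colon at a fixed distance from the anus, handing over the adjacent piece immediately for RNA. Practice on a spare mouse first.
2. Fix for 24 hours in 10% neutral buffered formalin, then move to 70% ethanol. To preserve the mucus layer too, use methacarn on unflushed tissue instead.
3. Process into paraffin, embed upright, and cut 5 µm sections at three levels 100 µm apart.
4. Stain with Alcian blue, pH 2.5, for 30 minutes and counterstain with nuclear fast red, batching diets together.
5. Blind to diet, count 20 full-length crypts per mouse. Measure their depth too, since fiber can change it.

Compare mouse averages, both per crypt and per 100 µm of depth.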